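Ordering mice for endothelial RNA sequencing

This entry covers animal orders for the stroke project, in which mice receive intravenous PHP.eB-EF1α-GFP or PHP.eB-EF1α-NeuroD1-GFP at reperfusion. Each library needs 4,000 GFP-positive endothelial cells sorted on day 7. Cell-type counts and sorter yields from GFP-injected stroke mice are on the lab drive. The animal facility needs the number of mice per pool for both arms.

1. Pilot NeuroD1-GFP itself in stroke mice under the planned conditions, because cargo can cut endothelium from roughly half of labeled cells to around 1%.
2. Confirm each arm's yield by cytometry, because those estimates have limited support.
3. Calculate mice per pool as 4,000 / (GFP-positive cells recovered per mouse × endothelial fraction), separately by arm. Borrowing the GFP figures could leave you about fiftyfold short.
4. Consider sorting both arms on CD31 regardless of GFP, because this saves animals and dark endothelium can still contain cargo RNA.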